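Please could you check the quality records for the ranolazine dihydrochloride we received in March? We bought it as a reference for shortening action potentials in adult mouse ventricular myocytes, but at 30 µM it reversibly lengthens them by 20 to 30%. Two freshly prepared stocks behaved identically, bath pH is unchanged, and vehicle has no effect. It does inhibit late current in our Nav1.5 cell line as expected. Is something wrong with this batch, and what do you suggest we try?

The batch is probably fine: it inhibits late current in your Nav1.5 cells, and lengthening is expected at 30 µM in mouse ventricular myocytes. I can't access quality records here, so please request the certificate of analysis using your lot number.

Potassium channel block probably outweighs any shortening, though the target is uncertain. I suggest switching your reference to 10 µM eleclazine (GS-6615), which is more selective and shortens action potentials even in healthy mouse myocytes. Pilot it at 1 Hz against vehicle to gauge the effect. GS-967 is another selective alternative.

If you need to use ranolazine:

1. Enhance late current with 3 to 10 nM ATX-II, pacing at 1 Hz until duration stabilizes.
2. Add 10 µM ranolazine with ATX-II still present and look for partial reversal, although lengthening may still dominate.
3. Use 1 to 2 µM tetrodotoxin as a positive control.

If only tetrodotoxin works, try 3 µM ranolazine. A second lot is unlikely to behave differently.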